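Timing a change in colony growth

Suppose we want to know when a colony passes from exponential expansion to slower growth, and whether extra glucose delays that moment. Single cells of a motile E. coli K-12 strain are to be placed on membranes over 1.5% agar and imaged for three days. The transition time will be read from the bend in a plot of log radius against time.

The timing depends on radius meaning the same thing in every colony. Hard agar does not guarantee this. One motile K-12 strain, at least, grows asymmetrically on membranes within a day, making radius depend on direction. Its flagellin-free ΔfliC derivative stays symmetric and reproducible.

Plan on a ΔfliC parent, but first examine about 20 motile colonies on days one and three. Retain the motile strain if they are round and similar in size. If they are irregular, confirm that matched ΔfliC colonies are rounder and less variable, then record every time course in that background.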